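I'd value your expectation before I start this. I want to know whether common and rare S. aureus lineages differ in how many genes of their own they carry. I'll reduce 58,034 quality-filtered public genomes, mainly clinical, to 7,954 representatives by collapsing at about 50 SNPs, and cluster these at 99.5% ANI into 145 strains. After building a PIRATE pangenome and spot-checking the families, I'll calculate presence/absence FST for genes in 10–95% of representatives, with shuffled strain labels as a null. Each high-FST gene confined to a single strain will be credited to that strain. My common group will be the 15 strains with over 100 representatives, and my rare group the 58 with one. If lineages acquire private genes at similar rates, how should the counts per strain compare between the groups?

I'll start with what a gene must do to be counted. It has to occur in at least 10% of 7,954 representatives, which means 796 genomes, and it also has to be confined to one strain. Both can be true only if that strain has at least 796 representatives. A gene private to a singleton occurs in about 0.013% of the collection and is discarded before FST is calculated. Even one fixed in a strain of 500 is discarded. Spot-checking families and shuffling labels won't reveal this, because neither restores the excluded genes.

I could also worry that the dominant strains distort the FST distribution. They will influence it, but reweighting the scores would change nothing for genes already removed. Their important effect is that only they can clear the frequency threshold.

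Would dropping the filter be enough? Not quite, because hundreds of genomes offer many more chances to find private genes than one does. In a singleton, I also cannot distinguish a lineage-wide gene from one isolate's recent acquisition or an assembly artefact.

So even with identical acquisition rates, I expect exactly zero for all 58 rare strains, and zero for every common strain with fewer than 796 representatives, probably most of the 15. Only the few largest can score at all. Any apparent excess in common lineages would be built in by the method.

I would instead use the unfiltered presence/absence matrix, drop the FST requirement, and repeatedly draw one genome from each of the 145 strains, counting families found in that genome and none of the other 144. I would compare the groups allowing for distance to the nearest other strain, since long branches accumulate more private genes. Similar rates of gain and loss should then give broadly similar counts. Asking about genes fixed within a lineage would require more genomes from the rare strains.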